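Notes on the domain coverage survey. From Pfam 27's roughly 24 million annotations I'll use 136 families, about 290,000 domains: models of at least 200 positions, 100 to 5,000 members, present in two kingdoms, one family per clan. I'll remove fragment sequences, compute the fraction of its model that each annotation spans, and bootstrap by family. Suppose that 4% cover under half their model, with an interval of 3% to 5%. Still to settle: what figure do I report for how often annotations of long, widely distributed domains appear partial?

Let's follow a domain from its protein to our tally. First the sequence enters the database, then Pfam aligns a model to it and keeps matches that pass its threshold. Along the way, an intact domain can become one shortened match or several pieces, and a faulty gene prediction can truncate it. Very weak pieces disappear altogether. These effects could account for much of our 4% if we were claiming that the proteins physically lack half a domain. But we are asking how often annotations appear partial, and a short annotation belongs in that count whatever produced it.

Next we filter, going from 24 million annotations to about 290,000. Could keeping only about 1% distort the answer? The length and kingdom rules define the long, widely distributed domains that we want, and taking one family per clan limits repeated sampling of relatives. We do leave behind fragment sequences, which would raise the rate, and families outside our size range, which might differ. That means we state those limits and avoid extending the figure to all of Pfam. It does not undermine the rate for the group we defined.

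Then we divide each annotation's span on the model by the model's length and count those below one half. Every retained annotation enters the denominator once, so nothing further is lost. Large families carry more weight, as they should in a rate per annotation. Could a few unusual families supply nearly all the partials? If so, resampling whole families would give a wide interval, and ours is only 3% to 5%.

So we report that about 4% of annotations, with a family bootstrap interval of 3% to 5%, cover less than half their model. That is roughly 11,600 of 290,000 annotations in 136 long, widely distributed Pfam 27 families of 100 to 5,000 members, after excluding fragment sequences.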